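A soil Rhodococcus can release abundant iron-binding compounds on glucose and almost none on succinate. A screen using only succinate would discard it while retaining strains that happen to favour that food, even if their best output is lower.

Dish tests can similarly misjudge treatments for stony Cordia seeds. Acid plus two hormones loses to one hormone in dishes, but wins in watered soil, possibly in part because hormone powder encourages mould in dishes. Each screen hides a candidate that needs other conditions.

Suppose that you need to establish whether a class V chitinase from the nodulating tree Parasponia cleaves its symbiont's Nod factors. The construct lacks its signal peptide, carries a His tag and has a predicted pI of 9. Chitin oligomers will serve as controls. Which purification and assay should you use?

The substrates are now the candidates, and the protocol is their medium or dish. One basic plant chitinase cleaves oligomers but seems inactive on Nod factors after routine purification and assay at pH 5, for reasons still unresolved. Suspect the same false negative here, and check with conditions that work for that enzyme:

1. Extract cold and elute at pH 7.5.
2. Immediately mix 1:1 with glycerol and neutralise.
3. Assay fresh in pH 7.0 phosphate, diluting the imidazole strongly in place of dialysis.
4. If nothing is cleaved, compare pH 5, 6 and 7 with one fresh preparation, and try other Nod factors.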